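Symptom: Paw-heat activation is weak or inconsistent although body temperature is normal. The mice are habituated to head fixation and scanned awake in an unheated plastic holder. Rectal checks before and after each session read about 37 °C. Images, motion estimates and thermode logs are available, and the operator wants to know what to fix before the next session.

Assessment: Normal core readings can conceal noxious belly heating when an anesthetized mouse depends on a hot floor to offset its heat loss. That background input might compete with a test stimulus. These mice are awake and their holder is unheated, so they maintain temperature through their own metabolism. There is no heater to create a hot contact, and routine troubleshooting applies.

Action: Begin with the stimulus. Place a calibrated probe between paw and thermode, because skin can run a couple of degrees below the programmed value. Confirm that the paw stays in contact throughout each pulse, since an awake animal may withdraw it.

Next, compare the thermode log with the scanner triggers and allow for ramp time in the model. Plot motion against stimulus onset, censor corrupted volumes by your usual criteria, and inspect temporal signal-to-noise ratio in the somatosensory cortex. If movement dominates, review the head fixation and extend habituation. Correct whichever fault you find and repeat a short run in the same holder.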